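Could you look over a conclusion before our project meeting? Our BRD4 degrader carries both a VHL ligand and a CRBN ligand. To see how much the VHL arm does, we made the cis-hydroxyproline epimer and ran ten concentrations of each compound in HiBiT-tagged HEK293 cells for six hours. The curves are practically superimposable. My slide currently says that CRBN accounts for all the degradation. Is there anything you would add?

That slide could write off a ligase that does much of the work. Inverting the stereocenter removes VHL binding, but it can also raise the amount of compound inside cells. The epimer then drives CRBN harder and may match or beat the parent. For now, write "VHL contribution unresolved."

The deciding experiment uses your unchanged parent. Titrate it in matched wild-type and VHL-knockout HEK293 cells, following BRD4 over time. Weaker potency or a lower maximal rate in the knockout reveals what VHL was supplying. If neither moves, VHL adds no detectable benefit in this line. Use several clones, since clonal differences can exaggerate a shift.

Next, check the epimer's exposure. Run CRBN NanoBRET tracer displacement on both compounds in live and lysed cells, and calculate R = IC50(live)/IC50(lysed). Matching lysed values with a smaller R for the epimer suggest that more of it is available inside. Read before and after six hours, because the gap can grow.

Evidence for this exposure effect is thin, so let these measurements establish its direction for your pair.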